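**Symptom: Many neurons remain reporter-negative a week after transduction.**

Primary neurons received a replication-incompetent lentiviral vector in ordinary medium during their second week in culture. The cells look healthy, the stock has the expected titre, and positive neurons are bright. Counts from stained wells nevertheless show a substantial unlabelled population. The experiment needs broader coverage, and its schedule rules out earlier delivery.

**Likely cause:** Maturing neurons deposit a hyaluronan-rich mesh that appears to keep particles from their surface. A good titre does not guarantee access, and polycations such as Polybrene are toxic to these cells.

**Remedy:** Digest the mesh during exposure.

1. Prepare fresh bovine testicular hyaluronidase at 90 U/mL in complete medium. Divide the units required by the lot's U/mg to find the milligrams.
2. Reduce the conditioned medium to two-thirds of the final volume, less the vector volume.
3. Supply the remaining third as warm enzyme stock, giving 30 U/mL, and follow with vector.
4. Wait at least 48 hours before resuming feeding.
5. Score reporter expression in NeuN-positive cells at seven days.

**Cautions:** Expect a moderate gain without detectable extra death at 10–30 U/mL. Do not escalate, since 300 U/mL kills most cells. Evidence is limited to treatment at 5–12 days in vitro, and the benefit declines with age, so compare coverage, survival and morphology against enzyme-free wells. Avoid this remedy if you need intact perineuronal nets.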